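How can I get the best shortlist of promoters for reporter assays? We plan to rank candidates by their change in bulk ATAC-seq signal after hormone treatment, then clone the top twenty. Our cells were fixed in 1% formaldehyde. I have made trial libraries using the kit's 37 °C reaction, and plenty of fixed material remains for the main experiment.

Improve the libraries first, because your ranking depends on promoter signal standing above background. The kit's temperature suits native nuclei. For fixed nuclei, tagmenting at 55 °C for 30 minutes before reversing crosslinks can raise start-site enrichment roughly 1.5-fold, at the price of more mitochondrial reads and slightly less enhancer coverage. This is not established for every cell type, so try both temperatures, dividing peak aggregate start-site coverage by coverage 2 kb away. If 55 °C wins, use it for all treated and control replicates, then rank your candidates.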